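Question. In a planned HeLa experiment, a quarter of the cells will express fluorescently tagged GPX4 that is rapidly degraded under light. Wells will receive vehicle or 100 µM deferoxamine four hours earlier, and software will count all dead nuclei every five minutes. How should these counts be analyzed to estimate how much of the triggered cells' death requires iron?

Model answer. The estimate equates a compound's presence in the medium with its presence at the site of action. Wherever entry is restricted, that assumption makes susceptibility look too low. In viability PCR of Halobacterium, some dead cells escape a DNA-blocking dye, and their protein surface layer is probably one reason.

Here the restricted compound is deferoxamine, and the sheltered target is probably intracellular iron. Despite hours of pretreatment, triggered cells can die as usual while spread to neighbors stops. Pooled counts would then suggest partial rescue, although none of the cells of interest had been saved.

No calculation on those totals can separate the effects. Because the pattern is not seen in every laboratory, test for it by adding a membrane-permeable chelator condition, 100 µM 2,2′-bipyridyl, with a 0.1% DMSO control. Mark expressing cells before illumination removes their tag. Plot percent death over time separately for triggered cells and neighbors, and judge iron dependence from the triggered cells' area under the curve with bipyridyl versus vehicle.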